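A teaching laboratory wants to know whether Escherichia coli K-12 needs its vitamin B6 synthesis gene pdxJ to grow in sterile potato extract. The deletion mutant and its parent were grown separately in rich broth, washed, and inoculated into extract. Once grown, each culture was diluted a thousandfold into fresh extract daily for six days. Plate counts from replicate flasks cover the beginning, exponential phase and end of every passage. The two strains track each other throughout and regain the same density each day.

Begin with how the counts arise. A population that doubles n times grows from N0 to N = N0 × 2^n, so n = log2(N/N0).

Some of those doublings can run on cofactor brought from the starter broth. If a cell begins with an amount Q and gains no more, its descendants hold about Q/2^n each. Growth continues until that falls to the minimum they need, Qmin, giving roughly log2(Q/Qmin) doublings. An eightfold surplus pays for three. When an assay covers only a few generations, a mutant can therefore look normal on reserves alone, and it should be retested after preculture with limiting cofactor, alongside an add-back control.

Here the cultures recovered from six thousandfold dilutions. Each recovery takes log2(1000), or about ten, doublings, making about sixty altogether. The original store has been divided by about 10^18, far more than the number of B6 molecules a cell could contain. It cannot explain growth in the later passages. The ordinary comparison is sound, and no special preculture is needed.

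1. Convert colony counts to cells per milliliter, correcting for dilution and plated volume.
2. Calculate log2(final count/initial count) for every flask and passage, then sum across passages.
3. Plot log2(count) against time during exponential growth. The slope is the growth rate in doublings per hour. This matters because a slower strain could still reach the same daily endpoint.
4. Compare rates and yields between strains, treating independent flask series as the replicates, and give the uncertainty in each difference.

Since the mutant keeps pace through the last passage, report that pdxJ is dispensable for growth in this extract under these conditions. The counts do not establish why. Uptake of B6 from the potato is the natural explanation to examine next, by measuring the extract's B6 and testing whether that amount supports the mutant in defined medium.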